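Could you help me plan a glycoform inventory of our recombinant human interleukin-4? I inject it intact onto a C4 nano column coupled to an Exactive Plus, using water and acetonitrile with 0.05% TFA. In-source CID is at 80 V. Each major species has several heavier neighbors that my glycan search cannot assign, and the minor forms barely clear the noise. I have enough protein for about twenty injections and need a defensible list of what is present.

The most useful change is to turn on All Ion Fragmentation (AIF) at its minimum, 10 eV. Those neighbors may be TFA adducts, which divide each glycoform's signal among several masses. Although they are noncovalent, even 100 V of in-source CID can leave them untouched on your instrument. AIF acts in the nitrogen-filled collision cell and can cut them roughly tenfold. The two energy settings are not comparable numbers.

1. Pick an abundant, a middling and a faint glycoform as references. For each, add up the three tallest isotope peaks in each of its three strongest charge states.
2. Do the same for satellites lying n × 113.993/z higher in m/z, where z is the charge and n runs from 1 to 3. Record unadducted intensity and the adducted-to-unadducted ratio.
3. Inject triplicates with AIF off and on. If your separation depends on TFA, AIF alone may be enough.
4. If you can give up some resolution, replace all the TFA with 0.05% difluoroacetic acid (DFA) and repeat. DFA plus AIF should leave almost no adducts, whereas halving TFA or blending the acids will not clear them. Use n × 96.002/z for DFA satellites, and reselect charge states, which rise by about one. Expect earlier elution. Going to 0.1% DFA can recover separation but costs weak glycoforms.
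5. Keep the condition giving the most glycoforms with clean, non-overlapping isotope patterns above one fixed threshold, such as 10,000, in all three injections.
6. Compare AIF on and off for increased sialic acid loss, at 291.095 Da. A stable charge distribution alone does not exclude damage.

The evidence for these expectations is narrow, and in-source CID does work on some setups, so spend two spare injections testing it on and off with everything else fixed. Report your final glycan compositions as proposed.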